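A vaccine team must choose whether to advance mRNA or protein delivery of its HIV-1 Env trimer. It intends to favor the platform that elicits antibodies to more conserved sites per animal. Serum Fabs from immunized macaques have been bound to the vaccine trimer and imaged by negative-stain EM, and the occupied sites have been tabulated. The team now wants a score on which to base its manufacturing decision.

Let T be the set of sites an animal truly targets. A site reaches the table only if its Fabs stay bound to enough intact particles to form a recognizable class. The vaccine trimer therefore yields a subset of T, called M. Scoring M alone confounds elicitation with detection, and the shortfall need not be equal between platforms.

Now complex the same Fabs separately with a related, native-like trimer that the animal never received but its serum binds. This yields another subset, H. It may lack strain-specific gp120 responses yet include conserved gp41 responses missing from M. Fewer dominant binders or less disassembly could explain the gain, though neither explanation is established.

Since both sets lie within T, the best available lower bound is their union:

|M ∪ H| = |M| + |H| − |M ∩ H| ≤ |T|.

Accordingly, obtain both maps for every macaque with uniform conditions and similar particle counts. Count conserved sites in each union and average by platform, alongside the averages for each probe. A lead present only in M may reflect detectability. Check the deciding negatives by competition binding before committing to manufacture.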